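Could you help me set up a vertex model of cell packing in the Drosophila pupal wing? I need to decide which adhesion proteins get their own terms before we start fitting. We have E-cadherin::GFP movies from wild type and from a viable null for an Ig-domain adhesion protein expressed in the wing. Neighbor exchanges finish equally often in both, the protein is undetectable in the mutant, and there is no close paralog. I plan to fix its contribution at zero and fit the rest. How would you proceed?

Make mosaic wings before you fix that term at zero. Which junction wins an exchange can depend on relative adhesion, and removing a protein from every cell may leave that contest balanced. A clean null with no paralog does not exclude this. Your model could fit both sets of movies while omitting a real influence.

1. Induce small, marked FLP/FRT clones with the same null allele, so that allele strength cannot explain any difference.
2. For each exchanging quartet, record the position and genotype of all four cells and of the cells around them. A protein can act at the outer boundary even if you cannot detect it at the shrinking junction.
3. Separate the quartets by whether mutant cells are losing contact, gaining contact, or surrounding the group, and by whether one or both of each pair are mutant. Take the most care here, because a strong effect in one arrangement can disappear in an overall average.
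4. When wild-type exchanges are complete, score each quartet as old junction retained, stalled at a four-way vertex, completed, or abnormally sorted. For each class, divide defective quartets by quartets scored.
5. Compare each fraction with fully wild-type groups in the same wings and with your uniform null. Failures concentrated in mixed groups suggest sensitivity to differences between neighbors.
6. Check whether the sensitive positions agree with the protein's localization and with mosaics of its binding partner, if one is known.

If particular classes fail, retain a term that depends on the cells on both sides of a junction, and require the model to reproduce that pattern. If all classes are well sampled and normal, zero becomes much easier to defend.

The balance explanation is inferred from limited work in the eye, so your clones must establish whether it applies in the wing. Even a clear defect would show only that an imposed imbalance disrupts exchange, without proving that a natural imbalance drives it.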